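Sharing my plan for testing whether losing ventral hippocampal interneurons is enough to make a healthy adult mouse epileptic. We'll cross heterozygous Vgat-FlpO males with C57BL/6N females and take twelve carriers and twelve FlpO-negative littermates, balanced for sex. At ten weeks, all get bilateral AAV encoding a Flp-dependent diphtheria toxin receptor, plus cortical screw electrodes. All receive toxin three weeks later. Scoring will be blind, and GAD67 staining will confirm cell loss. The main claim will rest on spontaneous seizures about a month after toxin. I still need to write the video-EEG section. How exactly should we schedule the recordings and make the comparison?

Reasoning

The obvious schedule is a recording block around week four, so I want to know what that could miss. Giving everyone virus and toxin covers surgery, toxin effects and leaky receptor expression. It does not cover genotype. Would these carriers be healthy without ablation? Vgat loads GABA into vesicles, so an insertion there could weaken inhibition, and operated heterozygotes might seize with every interneuron intact. Negative littermates would stay mostly quiet, GAD67 would confirm cell loss, and you would credit the lesion with epilepsy that was already there.

A baseline alone is tempting, but one quiet week can miss clustered seizures or ones that emerge later after surgery. You need unablated carriers recorded alongside.

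I would breed extra carriers and randomize them to receptor virus or reporter virus, with identical electrodes and toxin. Allow two weeks of recovery, record continuous video-EEG for the week before toxin, and continue through day 42, analyzing each week separately so that an early burst is not mistaken for lasting epilepsy.

The primary comparison is the change from baseline in seizure frequency, in ablated versus unablated carriers. Report noncarriers separately. If carriers already seize at baseline, claim at most that ablation worsened their epilepsy.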